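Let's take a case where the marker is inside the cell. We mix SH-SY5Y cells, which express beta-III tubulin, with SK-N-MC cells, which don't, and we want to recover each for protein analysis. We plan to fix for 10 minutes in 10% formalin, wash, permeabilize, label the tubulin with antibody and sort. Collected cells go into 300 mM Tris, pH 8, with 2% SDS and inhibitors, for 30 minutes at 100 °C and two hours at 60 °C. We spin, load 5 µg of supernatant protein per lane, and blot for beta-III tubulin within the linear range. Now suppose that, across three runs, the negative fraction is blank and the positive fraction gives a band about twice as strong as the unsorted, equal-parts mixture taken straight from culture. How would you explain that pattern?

Let's start with what goes into each lane. If the two lines contain similar amounts of protein per cell, 5 µg of the mixture holds about 2.5 µg from SH-SY5Y. A clean positive fraction holds 5 µg from SH-SY5Y, and a clean negative fraction holds essentially none. We therefore predict a doubled band and a blank, with some leeway for cell size.

Our sorted cells were fixed and our reference was not, so could surviving crosslinks hide tubulin? They could trap it in aggregates or spoil the epitope, but ten minutes is light fixation, and prolonged heating in concentrated Tris and SDS is well suited to reversing it. Since we load equal recovered protein, only preferential loss of tubulin matters. That would push the ratio below two, and halving its recovery would erase the enrichment altogether. We see about the full expected gain. Nor would crosslinks plausibly explain the blank, since the positive cells had the same treatment and blot well.

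Could the sorting antibody add signal? Its reduced heavy chain runs near tubulin at 50 kDa, and the blot's secondary could detect it if the species match. But genuine enrichment already accounts for the doubling, so a large antibody contribution should push us well above two, unless a tubulin loss happened to offset it. Nothing here calls for that coincidence. If we do use the same host species, a secondary-only blot would check it easily.

We can read this as a successful sort with good protein recovery. The positive fraction is essentially SH-SY5Y, giving twice the beta-III tubulin per microgram because SK-N-MC protein no longer dilutes it. The negative fraction is SK-N-MC, with any stray SH-SY5Y below detection. We need no increase in expression or fixation artefact to explain the pattern.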